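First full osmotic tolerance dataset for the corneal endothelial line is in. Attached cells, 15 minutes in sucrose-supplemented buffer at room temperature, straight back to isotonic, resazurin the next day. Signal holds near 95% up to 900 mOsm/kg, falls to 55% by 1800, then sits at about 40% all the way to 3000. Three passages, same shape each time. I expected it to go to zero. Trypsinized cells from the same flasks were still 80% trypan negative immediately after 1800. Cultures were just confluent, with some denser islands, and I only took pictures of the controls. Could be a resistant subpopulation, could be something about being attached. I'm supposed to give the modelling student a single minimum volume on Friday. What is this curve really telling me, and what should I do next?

Give the student the volume at 900 mOsm/kg as a provisional limit, because damage begins somewhere above that. Relative volume is b + (1 − b) × 300/900, where b is the osmotically inactive fraction. Assuming b is 0.3, that gives 0.53, but substitute your own value.

The plateau doesn't establish a resistant subpopulation. I would consider these explanations, in order:

1. Shrinkage is levelling off. With that b, volume only falls from 0.42 to 0.37 between 1800 and 3000, so replot against volume.
2. Dense islands survive while sparser cells detach. Photograph the same fields before exposure, after washing and next day with a live/dead stain. If islands persist, standardize confluence.
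3. The assay has a floor or is saturating. Include cell-free and detergent-killed wells, subtract background, and check linearity with a cell dilution series, shortening the incubation if needed.

The trypan result says little about attachment, because immediate membrane integrity misses delayed death. Replate those cells and read them next day for a fair comparison.

Run one plate at 300, 900, 1100, 1300, 1500, 1800 and 3000, with two densities and the controls above, which should locate the threshold and explain the plateau. Sucrose can damage attached endothelial cells more than NaCl at the same nominal osmolality, so your curve may reflect more than shrinkage. That varies between labs and may not apply to your line, so check with a matched NaCl plate, verify both sets of osmolalities, and choose a limit both curves support.

Only if scattered survivors remain unexplained would I regrow and rechallenge them. Tell the student that the provisional limit applies to 15 minutes in sucrose at room temperature with abrupt return.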